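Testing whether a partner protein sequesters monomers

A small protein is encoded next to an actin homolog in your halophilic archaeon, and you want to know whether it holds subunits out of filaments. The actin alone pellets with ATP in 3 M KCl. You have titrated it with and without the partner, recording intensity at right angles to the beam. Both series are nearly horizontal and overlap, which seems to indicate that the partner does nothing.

Overlapping flat lines can arise because haloarchaeal actin polymer scatters too faintly to register, leaving no signal to inhibit. Repeat both series with about 17.6% PEG 8000 and 3 mM MgATP, reading at 315 nm after three hours at 37 °C. Subtract PEG blanks and fit I = b + m·max(0, C − Cc) against total actin C. A higher breakpoint, Cc, with the partner is consistent with sequestration. This recipe rests on one protein, so check that ADP controls stay near background and confirm any shift by PEG-free pelleting.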